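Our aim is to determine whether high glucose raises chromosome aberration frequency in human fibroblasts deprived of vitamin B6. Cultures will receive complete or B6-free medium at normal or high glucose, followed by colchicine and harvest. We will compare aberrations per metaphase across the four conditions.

We will first count spindle-bearing mitotic cells in tubulin-stained parallel cultures from each condition. Colchicine leaves spindles in about two fifths of mitotic cells in glucose-treated dPdxk¹ fly brains, which are short of active B6. Whether fibroblasts behave similarly is unknown.

Pyridoxal phosphate will be reserved for rescue, since in those brains it suppresses breakage while improving arrest. If spindles are absent, we will proceed unchanged. Otherwise, we will test 1.7 mM tyrosine throughout incubation in all groups. It roughly halves the flies' resistance, and we will adopt it only if arrest improves and breakage matches unsupplemented cultures.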